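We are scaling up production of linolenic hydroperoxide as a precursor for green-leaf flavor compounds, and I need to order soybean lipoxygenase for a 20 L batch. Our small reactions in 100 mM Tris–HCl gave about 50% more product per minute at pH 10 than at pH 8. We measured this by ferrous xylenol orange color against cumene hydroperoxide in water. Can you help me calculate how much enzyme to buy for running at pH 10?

Hold the order until you have recalibrated those rates. Tris at pH 10 can roughly double this assay's response relative to pH 8, even in strongly acidic reagent. If that holds for you, the apparent 1.5-fold advantage becomes 1.5 / 2 = 0.75, and pH 10 is the slower condition. That factor has limited support, from cumene hydroperoxide alone, so measure it yourself.

1. Prepare blanks and standards separately at pH 8 and pH 10, matching the reaction buffer batch and strength. Use linolenic hydroperoxide if available.
2. Assay them with fresh time courses and enzyme-free controls.
3. Within each linear range, calculate product as (sample absorbance − control absorbance) / that buffer's slope.
4. If you use cumene standards routinely, compare them with the product and multiply by (cumene slope / product slope). Skipping this smaller correction understates output by around a fifth.
5. Choose the pH from the corrected rates. Estimate milligrams of enzyme as target µmol / (µmol per minute per mg × reaction minutes).

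Confirm the dose in a pilot batch, since initial rates may not persist.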